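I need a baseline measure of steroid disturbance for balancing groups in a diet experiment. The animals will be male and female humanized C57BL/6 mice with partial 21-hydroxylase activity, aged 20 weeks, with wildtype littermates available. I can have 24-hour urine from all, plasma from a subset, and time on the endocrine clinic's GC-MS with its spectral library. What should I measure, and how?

The easy course would be to take the clinic's markers and edit them on paper to suit a mouse. That means predicting one species' excretion from another's. Such a prediction can get the starting compound right and the end product wrong, because a different set of enzymes acts in between.

With no adrenal CYP17A1, my animals will build up progesterone, and human reasoning points to pregnanediol. But mice go on adding hydroxyls, characteristically at position 6. Pregnanediol might still carry information, yet I could miss much of the excess and believe that unequal groups were balanced.

I will start with what is demonstrated in both sexes of this line: tetrahydroprogesterone with three added hydroxyls, probably at 16, 6 and 11. Tetrahydrocorticosterone can only be a secondary measure for females, since it lies below detection in males regardless of genotype.

First I will scan mutant and wildtype urines in full, sex by sex, keeping the peaks that the library cannot name. I want a compound of mass 366, whose methyloxime-trimethylsilyl derivative should give 683, 652 and 562. Tetrahydrocortisol could give those too, so I need the rest of the spectrum and the retention index before selecting quantifier and qualifier ions. Lacking an authentic standard, I will call the values semiquantitative. Separating genotypes doesn't prove that a marker grades severity, so I will check it against plasma progesterone in the subset before using it to allocate animals within each sex.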